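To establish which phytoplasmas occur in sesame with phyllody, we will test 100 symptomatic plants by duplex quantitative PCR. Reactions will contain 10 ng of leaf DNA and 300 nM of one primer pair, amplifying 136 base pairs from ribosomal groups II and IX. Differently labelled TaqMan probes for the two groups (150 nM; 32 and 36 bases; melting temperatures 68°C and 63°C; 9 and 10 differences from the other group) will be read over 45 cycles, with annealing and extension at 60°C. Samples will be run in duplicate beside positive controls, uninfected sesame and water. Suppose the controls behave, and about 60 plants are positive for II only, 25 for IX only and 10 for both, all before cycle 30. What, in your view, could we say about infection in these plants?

Phytoplasma DNA passes from the phloem into the leaf extract, is copied by the shared primers, and is assigned to a group only when a probe binds and is cleaved. The first concern is therefore that each probe might report the other group's product. That would require a stable duplex at 60°C despite 9 or 10 differences in 32 or 36 bases. The matched probes melt only 8°C and 3°C above that temperature, and so many mismatches would lower melting by roughly 20°C or more. Cross-binding is not credible at that level. The results agree, since either cross-binding or spectral bleed-through would make strong samples of one group routinely positive in both channels, whereas 85 plants are positive in just one.

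The second concern arises during amplification. Both templates draw on the same primers and polymerase, so an abundant group can bring the reaction to plateau before a much rarer one gives a signal. This could hide a minor partner, roughly at ratios of tens or hundreds to one and beyond, as could uneven distribution between leaves. It would not create false positives or change which group dominates the sample. It limits the exclusion of low-level co-infection, but matters little for establishing which groups occur. Signals before cycle 30, with clean negative controls, are also well clear of the range where trace contamination usually appears.

The results can thus be read as showing that about 95% of these symptomatic plants carry detectable phytoplasma. Group II is the more common, in about 70 plants, and group IX occurs in about 35. The 10 double positives are credible mixed infections, although that count is a minimum because “only” means that the other group was not detected. The remaining five are negative for these two groups in the tissue tested, and resampling with universal phytoplasma primers would check for low titres or another group.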